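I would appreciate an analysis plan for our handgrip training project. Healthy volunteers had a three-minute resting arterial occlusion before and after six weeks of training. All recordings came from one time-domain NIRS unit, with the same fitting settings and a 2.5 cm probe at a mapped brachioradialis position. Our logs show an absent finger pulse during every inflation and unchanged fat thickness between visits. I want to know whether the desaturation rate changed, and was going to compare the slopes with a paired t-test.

An occlusion slope reflects the measuring system as well as the muscle, so slopes are directly comparable when that system is held constant. Problems arise when, for instance, one visit uses a continuous-wave monitor and the other a time-domain unit, since the switch alone can change the rate twofold or more. You used one unit with the same probe, settings and site throughout. Your paired comparison is appropriate, and it needs no conversion or device agreement analysis.

1. Align each trace to cuff inflation, and average a consistent resting window for the baseline.

2. Fit a straight line to StO2 over the first minute of occlusion. Express the fall as a positive rate in percentage points per minute.

3. Apply the same rules for movement artifacts to both visits, ideally without knowing which visit you are viewing. Keep clean traces with shallow slopes, since your pulse logs confirm occlusion.

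4. Calculate d = rate after training − rate before training for each person. Plot these differences to look for outliers or marked skew.

5. If they look reasonably normal, calculate t = mean(d) / (SD(d) / √n), with n − 1 degrees of freedom, where n is the number of volunteers with both visits.

6. Report the mean change and its 95% confidence interval, which is mean(d) ± the critical t value × SD(d) / √n. A positive change means faster desaturation after training.

7. If recovery is a secondary outcome, fit it from release to the baseline crossing and analyze it in the same way.

In the paper, give the instrument, fitting approach, separation, muscle and fat thickness so that readers can tell whether your absolute rates apply to their own equipment.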